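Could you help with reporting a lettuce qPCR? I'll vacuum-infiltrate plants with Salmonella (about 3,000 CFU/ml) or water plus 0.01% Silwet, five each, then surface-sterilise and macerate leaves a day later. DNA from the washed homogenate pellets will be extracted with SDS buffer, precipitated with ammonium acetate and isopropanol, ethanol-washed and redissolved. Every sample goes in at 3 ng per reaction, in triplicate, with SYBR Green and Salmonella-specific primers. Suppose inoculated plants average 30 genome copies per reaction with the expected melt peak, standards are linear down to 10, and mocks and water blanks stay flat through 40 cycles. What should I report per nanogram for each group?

It helps to follow a bacterium through your protocol. It spends a day between leaf cells, where it may divide, sit idle or die. It is largely sheltered during surface sterilisation, then released, pelleted and lysed. Its DNA should survive the waits and washes, and will amplify whether or not the cell was still culturable. Free DNA is mostly washed away, but intact dead cells can count, and dividing cells can carry extra copies. That would matter if you claimed live cell numbers, but it doesn't undermine a result in genome copies.

I also considered whether the mocks could be blank because their extractions failed. Loading 3 ng from every sample means that each has already yielded measurable DNA, mostly from lettuce. Failure would have to escape quantification in all five mocks while sparing the inoculated leaves processed the same way, which is very unlikely. A lettuce gene assay could confirm amplifiability, but your reading doesn't hinge on it.

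Report the inoculated group as a mean of 10 Salmonella genome copies per ng of total extracted DNA (30 divided by 3), or 1.0 log10 copies/ng, with the spread across the five plants. That lies within your linear range, and the melt peak supports the product's identity. Report the mocks as not detected in 40 cycles, rather than as a measured zero, and state that the lowest validated standard corresponds to about 3.3 copies/ng.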